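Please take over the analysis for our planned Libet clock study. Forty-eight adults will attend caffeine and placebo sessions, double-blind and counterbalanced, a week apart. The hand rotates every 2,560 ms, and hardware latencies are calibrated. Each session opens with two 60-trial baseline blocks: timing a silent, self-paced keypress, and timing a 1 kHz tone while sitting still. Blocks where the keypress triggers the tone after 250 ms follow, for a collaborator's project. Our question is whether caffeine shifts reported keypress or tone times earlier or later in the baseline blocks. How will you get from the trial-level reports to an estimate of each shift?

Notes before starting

Each trial gives me a reported hand position and a true one, and their difference converts at about 7.11 ms per degree. A report just past twelve for an event just before it could look like nearly a full revolution of error, so differences need wrapping into plus or minus 1,280 ms. Real errors should occupy a small part of the dial, which makes ordinary means adequate after that.

Could binding between action and tone masquerade as a baseline shift? The keypress is silent, the tone is heard without moving, and both blocks precede the paired ones. Any learning from the first session would have to last a week, and counterbalancing spreads a general practice effect across both treatments. The collaborator's blocks need not enter my calculation.

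People also have their own biases in reading a moving hand, but stable ones cancel within each person, as does any fixed equipment delay left after calibration. Caffeine might change how the hand itself is seen, moving both reports without changing when the press or sound is experienced. That would matter for a claim about mechanism. Our question concerns reported times, however, so such a shift belongs in the answer, and subtracting tone errors from keypress errors could erase it. Nor would pressing sooner under caffeine create an effect by itself, since every report is referred to that trial's actual press.

Precision looks reasonable too. If trial scatter were 80 ms, sixty trials would locate each block mean to about 10 ms. Variation between days will add to that, and the spread across forty-eight people captures both.

I am comfortable that the standard analysis is right. I will average the wrapped errors, reported minus actual, for each participant, session and event type, then subtract placebo from caffeine within each participant. For keypress and tone separately, I will report the mean of the forty-eight differences with its 95% t interval, with negative values meaning that caffeine moved reports earlier.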